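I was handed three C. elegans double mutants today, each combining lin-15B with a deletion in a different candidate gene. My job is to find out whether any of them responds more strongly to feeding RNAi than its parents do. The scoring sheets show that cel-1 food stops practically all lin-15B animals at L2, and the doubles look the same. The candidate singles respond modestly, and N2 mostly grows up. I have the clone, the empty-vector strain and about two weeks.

I can't see an increase over complete arrest, so I need weaker food. My reflex is 100%, 50%, 25% and 10%. But N2 mostly escapes this clone, which suggests that even lin-15B may barely reach the knockdown needed to arrest. Losing a third of the dose could take it almost to zero, leaving me one saturated condition and three blank ones.

So here is what I'll do.

First, I'll match the densities of the two cultures and prepare 100%, 85%, 75%, 67% and 50% cel-1, counted as RNAi volume over total volume. This spacing is the decision that matters most.

Second, I'll titrate on lin-15B, the more sensitive parent, adding one double if I have spare plates.

Third, I'll pick the strongest mixture that leaves about 5–20% of lin-15B arrested. Two parts RNAi to one part vector is my first guess. There is no point chasing half-maximal arrest when I'm only looking for a rise.

Fourth, if arrest collapses between neighboring mixtures, I'll try the weaker one on the doubles or make an intermediate. I'll go under 50% only if arrest is still high there.

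Fifth, each double goes beside both parents on one batch of plates, because a small dose difference could pass for a genotype effect. Every strain gets vector-only plates, and I'll keep them at 20°C, since many synMuv B mutants arrest from heat alone. If everything sits near zero or near 100%, I'll adjust the dose and repeat.

Sixth, I'll confirm with an inherently weak clone such as myo-2. Before arguing for separate pathways, I must check that both alleles are null.

The evidence for so sharp a drop is slim, and our induction conditions could move it. The pilot will tell me where it lies in our hands.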